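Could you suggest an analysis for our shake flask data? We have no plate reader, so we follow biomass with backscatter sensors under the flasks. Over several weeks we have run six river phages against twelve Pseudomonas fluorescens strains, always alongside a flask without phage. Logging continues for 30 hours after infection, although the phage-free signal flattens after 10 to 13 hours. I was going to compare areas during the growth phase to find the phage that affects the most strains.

Use a fixed window from infection to 24 hours for every flask. Backscatter, like optical density, falls when cells lyse, and some phages cause that fall only after the control has flattened. Growth-phase areas would make such a phage look inactive even if it attacks most of your panel.

1. Subtract each flask's medium-only baseline, and check that paired flasks had the same volume and shaking speed.
2. Divide the infected flask's 0–24 hour area by that of its same-strain control.
3. Rank phages by the number of strains with a ratio below 0.8. This working threshold comes from microplates, so test it against your replicate control flasks.
4. Record separately when the cumulative ratio first falls below the threshold. That is your measure of speed.
5. Calculate your growth-phase scores too, and inspect disagreements for late lysis or regrowth.
6. Confirm hits by plating dilutions of purified phage, trying 0.3% top agar if plaques are missing.

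Twenty-four hours is not a proven optimum. Your extra six hours will help show whether these strains need longer.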